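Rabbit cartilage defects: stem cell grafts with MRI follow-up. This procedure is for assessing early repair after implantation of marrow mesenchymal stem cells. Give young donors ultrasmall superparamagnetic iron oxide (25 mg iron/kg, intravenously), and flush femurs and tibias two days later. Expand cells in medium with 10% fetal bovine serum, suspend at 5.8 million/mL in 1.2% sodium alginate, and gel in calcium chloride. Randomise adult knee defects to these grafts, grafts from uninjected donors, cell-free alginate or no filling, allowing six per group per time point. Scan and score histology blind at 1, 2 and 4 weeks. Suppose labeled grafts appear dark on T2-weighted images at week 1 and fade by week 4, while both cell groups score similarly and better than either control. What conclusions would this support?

Let's take repair and imaging in turn. Both cell groups beat alginate alone and empty defects, so we can credit the added cells with a benefit beyond the scaffold.

Could the iron have harmed them? Heavy loading can impair proliferation and chondrogenesis, but uptake in the donor followed by dilution during expansion should leave a modest burden. To change our conclusion, the damage would have to reduce repair, and grafts from uninjected donors test exactly that. Their similar scores argue against substantial harm, although six per group could miss a small effect.

Now we ask what the darkness represents. T2 contrast responds to iron whether it sits in living stem cells, carried-over marrow macrophages or host cells clearing debris. Postoperative blood can also look dark, but it should affect unlabeled grafts equally, so we have the comparison we need. Fading is more ambiguous, because division, iron breakdown, cell departure and clearance after death could each contribute substantially over four weeks. We therefore cannot convert signal into a count of surviving cells.

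We can conclude that these grafts improve early histological repair, and that donor labeling causes no evident loss of that benefit. Provided labeled grafts are darker than unlabeled ones at week 1, the method also shows graft location early on, with contrast waning by week 4. We have not shown that donor cells survived, became cartilage themselves or produced durable repair. Those claims would need an independent donor-cell marker, alongside iron and macrophage staining, and longer follow-up.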